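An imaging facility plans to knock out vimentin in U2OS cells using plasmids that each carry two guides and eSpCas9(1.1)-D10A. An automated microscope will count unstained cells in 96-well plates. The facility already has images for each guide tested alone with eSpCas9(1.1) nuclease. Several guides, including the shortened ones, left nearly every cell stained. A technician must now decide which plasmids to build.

**Which guides do the existing images eliminate?**
They eliminate none. Guides that look weak with this nuclease, including shortened or lengthened ones, can perform well in pairs with its nickase.

**What belongs on the next plate?**
Test all opposite-strand, PAM-out pairs within roughly 100 bp using eSpCas9(1.1)-D10A, in three independent transfections. Compare (unstained fraction − background) / transfected fraction.

**When can a guide go?**
Remove it once every pair containing it clearly loses. Recovery is not guaranteed, but neither spacer length nor nuclease activity rules it out.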